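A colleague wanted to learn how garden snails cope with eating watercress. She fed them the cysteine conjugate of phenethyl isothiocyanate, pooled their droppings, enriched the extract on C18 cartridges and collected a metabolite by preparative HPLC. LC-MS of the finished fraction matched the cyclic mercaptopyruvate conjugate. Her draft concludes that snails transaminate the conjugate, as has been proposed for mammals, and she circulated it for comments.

The identification is reasonable, but the conclusion depends on a sample examined only after purification. Cartridge cleanup and preparative HPLC can let a 4-amino analogue convert spontaneously into this hydroxy compound. That analogue keeps the nitrogen that transamination removes, suggesting oxidation to an imine followed by ring closure. The precedent is limited to sulforaphane in a single beetle species, so snails need their own check.

Most importantly, she should analyze fresh droppings without cleanup, beside controls from a precursor-free diet. The amino form should elute earlier on reversed phase, with [M−H]⁻ near 281.042, compared with 282.026 for her compound. If it shrinks after each purification step while hers grows, workup is contributing product.

She should then feed conjugate prepared from [¹³C₃,¹⁵N]cysteine. A gain of four daltons in the amino form, versus three in the hydroxy form, would make amino-oxidizing enzymes the leading candidates. Aminotransferases deserve priority if fresh samples and short tissue incubations lack the amino form and turnover requires a keto acid.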